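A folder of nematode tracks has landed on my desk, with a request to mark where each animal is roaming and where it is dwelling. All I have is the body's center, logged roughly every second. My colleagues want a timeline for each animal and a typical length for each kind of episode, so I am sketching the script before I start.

My instinct is a Gaussian hidden Markov model, but one freak displacement could outweigh its neighbors and invent an episode. Taking logs won't guarantee protection. Heavy tails limit that influence, so I'll write Student's t emissions with five degrees of freedom. During iteration, covariance stays pooled and switching stays pinned at Δt/86,400 s, a threshold I'll vary and report. For inputs, I want asinh-scaled speed and acceleration, which move together in dwelling, plus a flag for successive velocities with a negative dot product. Turning angle would mostly give me those reversals plus low-speed noise.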